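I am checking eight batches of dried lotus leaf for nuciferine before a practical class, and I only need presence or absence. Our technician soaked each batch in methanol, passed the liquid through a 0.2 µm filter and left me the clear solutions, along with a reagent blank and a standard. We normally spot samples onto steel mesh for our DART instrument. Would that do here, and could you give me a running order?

Your samples are filtered solutions, so no leaf tissue will enter the gas stream. Inlet contamination by particles arises when hot gas meets powder or bare dried leaf, which can scorch and break up. A folded filter-paper cone is useful for holding those materials back. Your filter has already removed the solids, and adding paper could cost signal for no benefit. Use your normal mesh procedure.

1. Put on gloves, mount a clean mesh and align it with the gas stream at your usual spacing.
2. Check the mass calibration and load your routine positive-ion helium method. Record the unspotted mesh to establish the background.
3. Apply about 3 µL of standard and let it dry completely, so that the gas meets a thin residue with no liquid to blow off.
4. Run that spot and look for protonated nuciferine near m/z 296.165. If the response is poor, adjust the position and gas temperature, using a new spot each time. Then keep the settings fixed.
5. Spot, dry and run the reagent blank in the same way. It will reveal anything contributed by the methanol, filter or vials.
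6. Run three dried spots of each extract, leaving a clean position between batches. If the target ion persists at a clean position, wait for it to clear, dilute the preceding extract and repeat on fresh mesh.
7. Finish with the standard again to make sure that the response has held.

Count a batch as a presumptive positive when all three spots give the expected ion at a signal-to-noise ratio above 3 and the blanks do not. If a batch seems negative, add some standard to a portion and rerun it, because other extracted compounds can suppress the signal. A matching mass cannot exclude isomers, so use LC-MS/MS if you later need firm identification or concentrations.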